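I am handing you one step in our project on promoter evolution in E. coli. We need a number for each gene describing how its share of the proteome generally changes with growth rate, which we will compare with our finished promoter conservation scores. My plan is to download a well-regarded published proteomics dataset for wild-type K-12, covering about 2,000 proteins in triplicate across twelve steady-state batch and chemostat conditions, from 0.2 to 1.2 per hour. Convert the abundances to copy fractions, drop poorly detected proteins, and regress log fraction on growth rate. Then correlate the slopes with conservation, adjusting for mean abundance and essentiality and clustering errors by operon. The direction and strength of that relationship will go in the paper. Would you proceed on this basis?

The slope has to describe how a gene generally responds to growth rate, so I need to see what it contains by the time it meets the conservation score.

First, the cells are made to grow at different rates. In a batch and chemostat series, that usually means changing the carbon source or the glucose supply, although I have not been told these conditions. I know that slow growth on limited carbon raises cAMP and induces many catabolic genes, whereas slow growth under nitrogen limitation lowers many of the same ones. Ribosomal proteins fall with poor nutrition but rise when translation is inhibited. A gene's slope can therefore change sign with the way growth was slowed. The particular K-12 stock adds its own regulatory quirks, notably in RpoS and motility, and all three replicates share them.

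Next, the proteins are extracted and measured. A constant bias in recovering any one protein goes into the intercept of a log regression, so I can drop that worry. Converting to fractions shifts all slopes by essentially the same amount, leaving the correlation alone. Filtering loses some strongly switched proteins, but that mainly limits which genes the claim covers.

Finally, the slopes meet conservation. If their dataset-specific part were random noise, it would only weaken the relationship, although even that matters when strength is being reported. But it is organized by regulon, and regulator binding sites also constrain promoter evolution. A correlation could then reflect CRP control while being presented as general growth dependence. Adjusting for abundance and essentiality would not remove this, and operon clustering only changes the error bars. I cannot say that the sign would flip, but I am fairly sure one such series cannot establish generality, and more data cost only a download.

I would not proceed on the single dataset. I would fit the same slopes separately in several independent datasets, including other ways of limiting growth, use their consensus as each gene's number, and report the conservation relationship as general only if it holds across them.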